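If you prepare a subtracted cDNA library and nothing amplifies, you might blame too little hybridization. The trouble can be too much. The method enriches one sample's distinctive sequences through two strand-pairing steps, and prolonging the first exhausts the unpaired strands that the second requires.

A dental researcher can be fooled too. To test whether a peptide directs enamel repair, she speeds up growth with concentrated calcium phosphate. She gets jumbled mineral with or without peptide, probably through spontaneous precipitation, where slower growth would reveal aligned crystals. The chemistry is unrelated, but both experiments have been pushed past their best.

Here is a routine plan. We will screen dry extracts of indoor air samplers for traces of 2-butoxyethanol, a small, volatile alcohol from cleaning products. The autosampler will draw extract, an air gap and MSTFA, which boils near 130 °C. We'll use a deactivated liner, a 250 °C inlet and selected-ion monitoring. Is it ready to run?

Look for the condition that was set high without trying anything lower. Such a condition speeds up rival processes too, and they may win.

Ours is the inlet temperature, which stands where the long incubation and the concentrated bath stood. The rival is probably MSTFA's escape from the liner before it has reacted. That can shrink chloropropanol peaks, so I suspect it for this alcohol, and we might overlook contaminated rooms. But results are mixed even for chloropropanols, so we must measure it.

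Hold the samples until you've chosen a temperature that retains the reagent. Chloropropanols can respond best near 100 °C, though only at about 35–45% apparent yield. Scan from 50 to 250 °C in quadruplicate, comparing areas with a standard heated with MSTFA in a sealed vial at 70 °C for an hour. If you can program the inlet, include a 60 °C start, a 2 °C/s climb to 250 °C and 120 seconds splitless, which can lift chloropropanols to around 50–85%. Run with whichever gives large, repeatable peaks.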